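Injecting DNA into medaka fish eggs is a way to make protein overnight. Convention puts the needle in the cytoplasm, where two common constructs perform equally. In the yolk, one yields several times more than the other, possibly because its promoter is very active in the surrounding layer.

Plant scientists face something similar when ranking enzymes that digest cell walls by injecting them into leaves. An acid-loving enzyme barely marks a leaf in near-neutral buffer, yet turns it soft within hours at its preferred pH. The mechanisms differ, but each ranking belongs partly to the test conditions.

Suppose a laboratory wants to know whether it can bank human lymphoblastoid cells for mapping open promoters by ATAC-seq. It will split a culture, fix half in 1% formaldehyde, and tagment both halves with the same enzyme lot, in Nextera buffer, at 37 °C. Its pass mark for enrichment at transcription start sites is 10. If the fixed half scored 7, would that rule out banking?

Two unlike preparations would be judged at a single setting, established for only one. Such contests tend to underrate whichever entrant is further from its own best conditions. The fixed half is the acid-loving enzyme, and the standard temperature is the conventional injection site. A failing score would condemn only that combination, and the laboratory could abandon a workable storage method.

The better setting has to be found by experiment. Raising tagmentation, the step that cuts and tags accessible DNA, to 55 °C lifts enrichment about 1.5-fold in fixed nuclei, while depressing it in native ones. That might clear the mark, though it won't match fresh material, and the evidence comes from one cell line. Before deciding, run fixed aliquots for 30 minutes at both temperatures. Compare enrichment alongside the hotter reaction's costs, which are more mitochondrial reads and slightly thinner enhancer coverage.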